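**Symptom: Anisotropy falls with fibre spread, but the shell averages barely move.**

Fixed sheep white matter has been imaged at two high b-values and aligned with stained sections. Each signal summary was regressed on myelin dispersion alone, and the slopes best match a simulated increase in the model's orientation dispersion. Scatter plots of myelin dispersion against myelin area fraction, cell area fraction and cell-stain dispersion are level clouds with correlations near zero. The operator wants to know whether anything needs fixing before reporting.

**Diagnosis:** Nothing is wrong. A single-predictor slope misleads when the more dispersed voxels are also poorer in myelin. It then inherits a slight change in spherical mean, which can make extra-axonal space look responsible, and the stain metrics must be fitted together. Your scatter plots show that dispersion varies independently of the other metrics, so there is no such trend to inherit.

**Action:** Keep the existing regression and report orientation dispersion. Falling anisotropy with steady shell averages is exactly what spreading the same fibres over more directions should produce.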